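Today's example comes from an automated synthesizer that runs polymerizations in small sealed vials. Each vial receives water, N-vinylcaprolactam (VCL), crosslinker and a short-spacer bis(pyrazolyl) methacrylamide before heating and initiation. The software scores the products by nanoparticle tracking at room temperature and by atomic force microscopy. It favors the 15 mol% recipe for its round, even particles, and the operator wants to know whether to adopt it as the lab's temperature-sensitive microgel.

Ask what those instruments would see if the particles contained no VCL. They could see exactly the same round, even objects. When everything starts together, a quick comonomer carrying hydrophobic groups beside the backbone can form particles almost by itself, and the expected VCL shell never grows. At this loading, expect little or no thermal response.

So give the software two more inputs. The first is diameter at both 20 and 50 °C. The second is composition, from proton NMR of dialyzed, dried solid in deuterated chloroform with an internal standard. The per-proton integral ratio of pyrazole to standard, times the moles of standard, gives comonomer moles n. For m grams of solid and comonomer molar mass M, VCL moles are roughly (m − nM)/139.2. Reject any product with unchanged diameter and no poly(VCL) signals.

Next, stock the machine with a long-spacer methacrylate, or program the comonomer injection for about three minutes after initiation. That head start for VCL lessens enrichment without removing it, so measure composition and shape again.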